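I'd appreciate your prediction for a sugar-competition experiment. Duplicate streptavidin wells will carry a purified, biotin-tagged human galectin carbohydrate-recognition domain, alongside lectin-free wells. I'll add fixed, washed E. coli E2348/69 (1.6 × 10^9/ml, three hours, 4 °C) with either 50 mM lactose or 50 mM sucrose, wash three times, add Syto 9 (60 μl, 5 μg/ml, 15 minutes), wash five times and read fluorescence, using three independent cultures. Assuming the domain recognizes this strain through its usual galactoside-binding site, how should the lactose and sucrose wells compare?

Let's draw the competition first. Lactose occupies the galectin's galactoside site, while sucrose provides the same sugar concentration without appreciably binding there. Galectin dissociation constants for lactose are roughly 0.1 to 1 mM, so at 50 mM we would leave only about 2% or less of the sites free.

Now suppose we got a misleading comparison even though the lectin-free wells looked clean. Working back from the reader, we first meet the stain. Could Syto 9 add background that differs between wells? It is much brighter when bound to nucleic acid, it stains fixed cells, and five washes remove most free dye. The sugars have been washed out before staining, and both sets of wells carry the same protein. To hide the competition, background would have to rival the signal from the captured bacteria or selectively favour the lactose wells. Neither is likely, and any dye lost from cells during washing should affect both conditions proportionally.

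One step earlier, we have attachment. A bacterium carries many glycans and can engage many immobilised domains, so could that avidity defeat lactose? Lectin-free wells wouldn't tell us. With such a dense suspension we may get some residual binding, but lactose is present in large excess from the start, so it can prevent contacts from accumulating. That is much easier than detaching cells that are already bound, and the unattached cells are then washed away.

We should therefore see strong fluorescence in the sucrose wells, about what we would get without sugar, and much lower fluorescence in the lactose wells, probably approaching the lectin-free background. We should compare them after subtracting the lectin-free signal for each sugar. That pattern would support recognition of E2348/69 through the usual galactoside-binding site, and a small residual signal with lactose would not undermine it.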